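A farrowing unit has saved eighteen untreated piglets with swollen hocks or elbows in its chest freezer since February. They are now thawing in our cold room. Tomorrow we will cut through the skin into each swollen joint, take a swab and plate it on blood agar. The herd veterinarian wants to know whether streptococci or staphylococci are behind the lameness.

Apply 70% alcohol, let it evaporate, move the bottle away, and flame for 2–4 seconds, sampling a normal-looking opposite joint first. This follows from what reaches the plate: joint bacteria plus skin bacteria carried inward. Thawing lets skin bacteria multiply, and brief heat misses those sheltered in hair and folds. Alcohol wets those shelters and, on limited evidence, roughly halves mixed cultures. The remaining contamination affects healthy and diseased joints alike, so the control estimates it, although some controls are themselves infected. An organism becomes convincing when it is clearly commoner in diseased joints.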